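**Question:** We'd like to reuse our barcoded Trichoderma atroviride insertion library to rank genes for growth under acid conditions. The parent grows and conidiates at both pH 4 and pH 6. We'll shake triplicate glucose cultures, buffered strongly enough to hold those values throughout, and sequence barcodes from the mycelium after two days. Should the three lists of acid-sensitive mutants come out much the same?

**Best answer:** Most people would ask about pH drift, but your buffering covers that.

I'd ask instead whether the contestants ever disperse as they multiply. If they stay attached, small random leads can be built into the final population. Your germlings will form fused mycelium, so each flask will probably have its own accidental winners and losers, and the losers will look acid-sensitive.

On different sugars, this fungus gives liquid replicate correlations of only about 0.1. I therefore suspect that your lists will share little beyond the strongest defects, although that needs checking for acidity.

Start with agar and harvest the next generation of conidia, a format that reaches roughly 0.6 on sugars. Save a starting reference, spread fresh spores on matched pH 4 and pH 6 plates, and mix each replicate's new spores once mature, at around 84 hours at 28 °C. Check replicate agreement on a small scale first. Count a mutant as acid-sensitive only if it falls against both the reference and pH 6, which screens out those that simply sporulate poorly.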